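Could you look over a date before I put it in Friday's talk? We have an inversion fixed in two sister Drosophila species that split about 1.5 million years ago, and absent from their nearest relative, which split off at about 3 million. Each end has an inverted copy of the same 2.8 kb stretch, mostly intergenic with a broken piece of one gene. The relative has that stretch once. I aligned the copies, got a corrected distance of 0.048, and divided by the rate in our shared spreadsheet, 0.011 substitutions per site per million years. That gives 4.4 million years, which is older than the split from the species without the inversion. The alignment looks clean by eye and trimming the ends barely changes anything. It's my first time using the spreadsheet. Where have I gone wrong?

You've most likely just missed a factor of two. Both copies have been accumulating substitutions since the duplication, so the age is the distance divided by twice the rate: 0.048 / 0.022, or about 2.2 million years. That falls between your splits at 1.5 and 3 million, just where it should.

Check the spreadsheet's source to confirm that 0.011 is a per-lineage rate, since some tables list pairwise divergence rates with the doubling included. It does match a widely used per-lineage figure for Drosophila.

The approach itself is sound. Inverted copies at both ends, with a broken gene and a single copy in the relative, are what you'd expect when staggered breaks create the duplication and inversion together. If you've only used one sister species, repeat the comparison in the other, which should give a similar distance.

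For Friday, I'd say "roughly 2 million years, bracketed by the species splits at 1.5 and 3 million." Sampling error on 2.8 kb gives a 95% interval of about 1.8 to 2.6 million, before any uncertainty in the rate. If anyone asks about bias, gene conversion between the copies would make your estimate too young.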